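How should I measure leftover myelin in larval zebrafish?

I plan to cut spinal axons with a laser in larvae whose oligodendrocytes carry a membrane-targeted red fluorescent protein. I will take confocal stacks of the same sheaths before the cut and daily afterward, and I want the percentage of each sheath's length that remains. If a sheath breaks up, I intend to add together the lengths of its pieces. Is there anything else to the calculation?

Best answer: Simply adding the pieces could make myelin seem to vanish faster than it does, because any membrane too faint to detect would be scored as lost. In mouse cortex, sheaths deprived of their axons can look like separate bright pieces while still being joined by thin, dim membrane. Your fish and label may behave differently, but looking is cheap, so do it before starting the series.

In a spare larva, find a few fragmented sheaths and some healthy neighbors. Image them with your intended settings, then again with more laser power or more averaging. Compare the signal inside each gap with nearby background. Go through the individual slices and accept a connection only where a thin strand follows the sheath's course, since blur and crossing processes can also brighten a gap.

If you find no strands, image those same sheaths by two-photon if you have access, at a wavelength suited to your red label. The evidence that it shows connections confocal misses is limited and qualitative, so move the experiment there only if it adds meaningful length.

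For the measurement itself, choose sheaths lying flat in the imaging plane and trace them on shallow projections. Inspect each gap before subtracting it, and include any connecting membrane in the length. Fix a cutoff for empty breaks in advance. One option used in cortex is to subtract those longer than 1.5 µm. Then calculate percent remaining as 100 × current length / baseline length. If you cannot resolve a gap, call the summed length a lower bound and give the end-to-end span beside it.

Let the spare larva decide your setup. If stronger confocal settings reveal strands, use them from the pre-cut image onward. If only two-photon recovers meaningful length, use that throughout. If neither does, stay with your confocal and subtract the empty breaks.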